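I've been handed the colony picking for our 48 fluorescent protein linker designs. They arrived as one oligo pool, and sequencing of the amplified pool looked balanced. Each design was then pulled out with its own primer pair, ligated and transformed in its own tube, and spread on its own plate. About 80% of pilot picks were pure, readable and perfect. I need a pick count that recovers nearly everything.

Do I need to sequence scraped plates first? That matters when designs go through cloning together, since some can become so rare that amplicon frequencies overpromise and extra picking hardly helps. Here, though, every design had its own tube and plate. None could crowd out another, and I decide how often each gets picked.

The ordinary calculation will do. With n picks per plate, the chance of at least one good clone is 1 − 0.2^n, or about 99% for three. I'll pick 144 colonies and revisit any plate that fails.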